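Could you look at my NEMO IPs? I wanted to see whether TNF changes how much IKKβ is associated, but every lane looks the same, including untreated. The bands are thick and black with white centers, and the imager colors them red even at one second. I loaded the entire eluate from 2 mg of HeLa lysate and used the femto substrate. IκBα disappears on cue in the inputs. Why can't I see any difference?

Your blot is saturated, so it couldn't show a difference even if there were one. Red marks overloaded pixels, and white centers mean there is so much HRP that it has exhausted the substrate. The IκBα loss shows that TNF worked.

1. For a quick look, wash the membrane and reimage with ordinary ECL. Rerun it for quantification, since burned-out bands may not recover.
2. Next time, IP from about 500 µg and load 10 to 20% of the eluate, freezing the rest. Include a twofold dilution series of one sample to find where signal tracks loading.
3. Use ordinary ECL with secondary at around 1:10,000 to 1:20,000, or fluorescent detection, and accept only exposures without red pixels.
4. Normalize IKKβ to the NEMO recovered in each lane, and include an IgG control. NEMO runs close to heavy chain, so use a different host species or a light-chain-specific secondary.

The lanes may still match afterward. NEMO and IKKβ associate constitutively, and TNF mainly changes the complex's activity and recruitment, so equal binding is the expected result. To see a response in the same IPs, probe for phospho-IKKα/β or ubiquitinated RIPK1 after 5 to 10 minutes of TNF, with phosphatase inhibitors and 10 mM NEM in the lysis buffer.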